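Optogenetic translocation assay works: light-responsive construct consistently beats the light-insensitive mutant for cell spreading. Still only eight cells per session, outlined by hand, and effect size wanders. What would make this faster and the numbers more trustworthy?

I'd automate the outlining first, then image many cells in parallel. With eight cells per session, sampling noise alone will make the effect size wander.

Add a far-red membrane stain or marker that you can image without activating the construct. Avoid segmenting on the translocating protein, because its redistribution shifts the apparent edge. Thresholding in Fiji is often enough for sparse cells, while Cellpose with TrackMate is better when they touch. Check the masks against about 20 of your hand outlines, then fix the settings and review the results blind to construct.

For throughput, use a 20x objective, whole-field illumination and 10 to 15 stage positions with hardware autofocus, aiming for 30 to 50 cells per construct per session. Start with five minutes of baseline and 15 to 20 minutes of stimulation, imaging every 30 to 60 seconds. Mind the off rate: iLID reverts within about a minute, so it needs fewer positions per loop or an LED array over the dish, whereas CRY2 lasts several minutes. If you need subcellular illumination, a micromirror device can target several cells per field. If you only need an endpoint, illuminate a multiwell plate, fix it and stain with phalloidin to measure hundreds of cells against dark controls.

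To reduce real variation, keep coating, density and time since plating constant, measure light power at the sample, and run both constructs every session in alternating order. Set an expression window in advance and record membrane recruitment per cell, since both can explain weak responders. Find cells under red light, because even white transmitted light can preactivate blue-sensitive systems.

Normalise each cell to its own baseline and choose one readout beforehand, such as percentage area change at ten minutes. Treat the session as the replicate, and report the difference between constructs with a confidence interval across four or five sessions. Try the pipeline on your existing movies first to see how much scatter came from outlining.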